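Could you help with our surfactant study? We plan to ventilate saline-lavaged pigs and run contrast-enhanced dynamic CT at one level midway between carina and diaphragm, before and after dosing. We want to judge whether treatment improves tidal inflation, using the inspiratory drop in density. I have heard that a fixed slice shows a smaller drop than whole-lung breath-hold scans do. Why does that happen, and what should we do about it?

Motion is probably part of the reason. In this preparation, lung gets denser cranially, and inspiration pushes tissue caudally, so denser lung probably enters your plane as it inflates. A few millimetres would explain only around 5–15 HU of a gap of some tens of HU. The rest might reflect extra recruitment and collapse during holds, or your slice inflating unlike the remaining lung.

The picture is not consistent across labs, so establish your own profile. In a few pigs, capture three neighbouring 5 mm slices simultaneously during ventilation, centred on your level, with the study's contrast and segmentation. Compare mean densities at each breath phase, and confirm caudal travel using a bronchial branch. Do this separately before and after surfactant, since a changed profile could alter the apparent treatment effect.

Do not add the whole-lung gap back, and leave aside subtracting gradient times displacement, which remains unvalidated. Compare treatments on the observed fixed-plane drops. Label an individual drop, though not the treatment difference, probably conservative only where density climbs cranially and tissue travels caudally.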